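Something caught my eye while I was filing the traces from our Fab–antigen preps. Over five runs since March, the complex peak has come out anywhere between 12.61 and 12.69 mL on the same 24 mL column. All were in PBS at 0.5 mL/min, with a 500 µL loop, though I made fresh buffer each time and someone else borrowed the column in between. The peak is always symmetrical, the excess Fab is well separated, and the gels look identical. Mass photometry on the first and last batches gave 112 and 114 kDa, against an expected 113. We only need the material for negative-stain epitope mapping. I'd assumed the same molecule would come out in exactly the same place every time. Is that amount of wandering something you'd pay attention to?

No, that's normal reproducibility. A spread of 0.08 mL is about 0.6% of the elution volume, or ten seconds at your flow rate. Small differences in loop filling, temperature, pump delivery and bed settling easily account for that over several months on a shared column. Your symmetrical peaks, matching gels and masses within 1 kDa of expected all say you're making the same complex each time.

I'd only look into it if the peak moved by roughly 0.3 mL or more, kept drifting in one direction, or developed a shoulder. A run of gel filtration standards would then tell you whether the column or the sample had changed.

Go ahead with the negative stain, using the centre of the peak at about 0.01 to 0.02 mg/mL. Dilute just before applying it so the Fab has little time to come off, and use Tris or HEPES buffered saline plus a couple of water washes on the grid, because phosphate precipitates uranyl stains.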